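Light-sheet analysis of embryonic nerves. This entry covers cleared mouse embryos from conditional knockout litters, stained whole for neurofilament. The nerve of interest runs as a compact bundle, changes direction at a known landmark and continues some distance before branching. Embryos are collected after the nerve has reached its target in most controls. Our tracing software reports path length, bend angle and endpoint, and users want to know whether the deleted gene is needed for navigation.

Divide the nerve's greatest width beyond the bend by its width at the bend, even when it reaches its target. Many axons can stall while the remainder give the software a normal trace.

1. Fix landmarks, viewing plane and edge rules in controls, then blind the files. Widths depend on these choices.
2. Measure W1 at the bend and W2 at the widest point beyond, both perpendicular to the nerve. Stop before branching begins, because branches make widths unreliable.
3. Compare W2/W1 with stage-matched littermates, since immature nerves taper anyway.
4. Score zero if axons arrive at the bend but none pass. List nerves that never arrive separately, as they failed earlier.
5. Inspect both widths and the axon endings. Spreading can mimic or mask stalling, and scattered endings call for an older sample to test slow growth.
6. Record direction and bundling too, because a misrouted nerve may stay thick.

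The ratio does not give the fraction stalled. Its evidence is limited to the frog optic tract, so verify hits at higher magnification.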